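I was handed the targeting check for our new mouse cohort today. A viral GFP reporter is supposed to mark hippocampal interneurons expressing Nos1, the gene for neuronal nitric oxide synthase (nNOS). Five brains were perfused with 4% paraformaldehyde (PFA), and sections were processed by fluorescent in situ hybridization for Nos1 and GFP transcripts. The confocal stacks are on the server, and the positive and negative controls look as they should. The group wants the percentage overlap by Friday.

The usual approach is to count double-positive cells in 4% PFA tissue, and its flaw is that nNOS antibodies can miss a large share of expressing cells there. The fixative probably masks protein epitopes, making good targeting look leaky. If I were scoring an immunostain, I would ask for tissue fixed briefly in 1% PFA and compare the two.

These images, though, come from hybridization probes binding RNA. No antibody has to recognize nNOS protein, so that problem cannot affect my count. Fixation in 4% PFA is standard for this assay, and the controls give me no reason to change it.

I will go ahead with the existing stacks. I will set the positivity threshold from the negative control, outline the GFP-positive somata and check in single planes that the Nos1 signal belongs to each outlined cell. Then I will calculate 100 × double-positive somata / all GFP-positive somata for each mouse. Friday's report will give the five values and the fixation, and describe the result as transcript overlap.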